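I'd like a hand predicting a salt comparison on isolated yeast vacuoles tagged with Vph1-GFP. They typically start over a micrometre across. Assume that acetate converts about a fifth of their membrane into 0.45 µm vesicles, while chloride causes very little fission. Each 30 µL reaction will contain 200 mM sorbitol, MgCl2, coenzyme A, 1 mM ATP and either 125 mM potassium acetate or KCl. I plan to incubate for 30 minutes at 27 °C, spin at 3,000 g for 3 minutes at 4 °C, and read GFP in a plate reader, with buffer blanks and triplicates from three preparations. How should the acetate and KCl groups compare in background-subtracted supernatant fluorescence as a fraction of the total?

I'll follow the GFP, which starts on an integral membrane subunit of the V-ATPase. When a vesicle pinches off, the tag travels with the membrane, so a fifth of the membrane should carry roughly a fifth of the signal, provided Vph1 isn't strongly sorted. Could acetate dim it by acidifying the lumen? The usual C-terminal tag faces the surrounding buffer, so luminal pH should matter little. Any GFP clipped off by proteases would stay in the supernatant, but I have no reason to expect much of that, or more in one salt.

Next comes the spin, and I wonder whether it is too gentle to clear the large vacuoles. With a rough density excess of 0.03 g/mL, a 1 µm vacuole travels about 5 mm in three minutes at 3,000 g in cold buffer. A 30 µL sample is only about 3 mm deep, so most should pellet, and larger or clustered ones will do so more readily. Speed scales with diameter squared, so a 0.45 µm vesicle travels only about 1 mm. I would lose perhaps a third of the products, plus any still tethered to their parents, but most should stay up. The two salt solutions have very similar densities, so stray large vacuoles should add a similar background to both. To erase the difference, chloride would have to leave an extra tenth or more of all the membrane unpelleted, which seems unlikely.

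Finally, pipetting leaves a little supernatant behind in both groups, while dividing by the total corrects for differences in input.

I expect acetate to give a clearly higher supernatant fraction than KCl. The KCl group should show a low but nonzero baseline, and acetate should exceed it by roughly 0.10 to 0.20 of total fluorescence, probably somewhat short of the full fifth because some small vesicles pellet.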